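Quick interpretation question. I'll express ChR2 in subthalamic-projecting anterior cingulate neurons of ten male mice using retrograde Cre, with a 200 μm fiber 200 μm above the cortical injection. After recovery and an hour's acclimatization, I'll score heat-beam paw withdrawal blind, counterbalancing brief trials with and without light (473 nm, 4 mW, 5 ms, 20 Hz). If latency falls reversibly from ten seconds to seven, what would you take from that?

I'll follow the light first. Some opens ChR2, while most scatters and ends up as heat. Pulses of 5 ms at 20 Hz give a 10% duty cycle, so 4 mW averages only 0.4 mW. I'd roughly estimate a tenth or two of a degree of local warming during brief trials, which is a poor explanation for a 30% fall in latency. Escaping blue light could alert the mouse, but that also seems unlikely to produce such a large, consistent shift. Shielding the connector and testing fluorophore-only mice would confirm this.

Next I follow the spikes. Retrograde Cre selects neurons with an axon in the subthalamic region, but the fiber illuminates their cell bodies. The resulting spikes travel down every branch, and these deep-layer neurons commonly also reach the striatum, thalamus and brainstem. That spread is likely substantial. It leaves a conclusion about the neurons intact, although it prevents me from assigning the effect specifically to their subthalamic synapses.

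Finally, activity becomes a paw movement and a stopped timer. Could stimulation simply make the mouse move? A directly driven movement should tend to follow light onset closely, whereas withdrawal after seven seconds of heating fits a response triggered at a lower skin temperature. Restlessness is possible but less likely if the mice remain settled and make discrete withdrawals of the heated paw, and it would be easy to see with light alone.

I'd take the result as evidence that activating subthalamic-projecting anterior cingulate neurons is sufficient to reversibly increase heat withdrawal sensitivity in male mice, shortening latency by about 30%. Showing that the subthalamic connection carries the effect, or that these cells are normally required, would take terminal-specific manipulation or inhibition, respectively.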